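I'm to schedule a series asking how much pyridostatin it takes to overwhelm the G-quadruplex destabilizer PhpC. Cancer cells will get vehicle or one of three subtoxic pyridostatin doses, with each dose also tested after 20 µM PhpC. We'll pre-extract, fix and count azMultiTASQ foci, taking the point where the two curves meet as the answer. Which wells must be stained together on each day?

Dying cells would be the obvious worry in a dose series, but all these doses are subtoxic. What bothers me is reading a crossing point when only one curve has a known origin. A protective treatment that adds signal of its own lifts its entire curve, so the curves can meet while protection is still strong.

If PhpC lifts ours, I'll put the breakthrough dose too low, or find no protective range at all. And it can: in this preparation, PhpC without any ligand may raise nuclear foci by about half and cytoplasmic foci four- to fivefold. The reason isn't known, and the size is too uncertain to use as a correction factor.

Each day's block must therefore hold eight wells, with zero ligand and all three doses on both backgrounds. PhpC goes in at hour zero, ligand at hour one, and everything is pre-extracted and fixed at hour five. I'll divide the PhpC series by that day's PhpC-only count and the other by vehicle, compartment by compartment. Protection then means a smaller ligand-induced rise on the PhpC background. I'll check that it survives subtracting the baselines instead of dividing, and that merged foci aren't flattening the top dose.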